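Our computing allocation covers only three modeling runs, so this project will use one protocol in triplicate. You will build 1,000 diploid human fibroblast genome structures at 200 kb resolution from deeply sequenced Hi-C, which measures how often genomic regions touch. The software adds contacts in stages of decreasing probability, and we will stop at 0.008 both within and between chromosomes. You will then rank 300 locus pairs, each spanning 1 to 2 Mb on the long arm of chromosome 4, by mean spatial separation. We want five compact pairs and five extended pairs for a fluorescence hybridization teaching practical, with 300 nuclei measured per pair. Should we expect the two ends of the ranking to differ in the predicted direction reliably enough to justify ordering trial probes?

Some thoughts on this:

At 200 kb resolution, your pairs lie five to ten beads apart, which is coarse but enough to distinguish loci sharing a compact domain from loci separated by boundaries or open chromatin. The 0.008 cutoff does discard rare contacts, but contact probabilities at these short separations generally sit above it. Any omitted contact involves fewer than one percent of chromosome copies, so it barely moves that pair's mean.

The many weak contacts between chromosomes could matter collectively, since including or omitting them can change overall packing. That could distort nuclear positions or absolute distances. Your pairs, however, share one chromosome arm and are held mainly by stronger local restraints. General compression or swelling might shuffle neighbors in the ranking, but it is unlikely to swap its ends.

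Picking extremes from 300 estimates also favors lucky errors. With 1,000 diploid structures, you have 2,000 copies of each pair, so even a spread of half the mean gives a sampling error near one percent, and the triplicates will reveal unstable rankings. Shared model bias remains, so the measured contrast may be smaller than predicted. Still, the twofold range in genomic span probably helps you, because compact pairs will tend to be shorter and extended pairs longer.

At the microscope, hybridization perturbs chromatin and localization error inflates small distances. Both tend to narrow a gap without reversing it. If distances vary by around 300 nm between nuclei, 300 measurements give a standard error of about 17 nm per pair, or 25 nm for a difference between pairs. Even a modest 150 nm contrast would be six times that, and you have five pairs at each end.

Yes, go ahead as planned and order the trial probes. I am quite confident that the extended group will measure farther apart than the compact group, even if the exact distances and the order within each group differ from the models.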